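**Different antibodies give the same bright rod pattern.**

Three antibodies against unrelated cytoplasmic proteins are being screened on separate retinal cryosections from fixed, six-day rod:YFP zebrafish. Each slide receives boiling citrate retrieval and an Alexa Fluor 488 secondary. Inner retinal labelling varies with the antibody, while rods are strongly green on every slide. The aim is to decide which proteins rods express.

**Likely cause.** The transgene may still be fluorescing. Retrieval that eliminates GFP can leave enough YFP to explain everything seen in the rods, so none of the three proteins can yet be assigned to them.

**Diagnosis.** Survival is not consistent across laboratories, so test your own line.

1. Photograph an unstained section at the exposure used for the screen.
2. Put it through your exact retrieval and photograph it again.
3. Compare it with an unstained, retrieved section from a non-transgenic sibling. Any excess rod fluorescence indicates remaining reporter.

**Remedy.** Unless that excess is absent, repeat the screen with a far-red secondary or on non-transgenic fish. In transgenic sections, let YFP identify the rods. Score a protein as present only when its new signal depends on the primary. Cut the no-primary control for transgenic slides from the same line, because wild-type tissue cannot reveal leftover YFP.

**Cautions.** Lithium borohydride under bright light is an unreliable rescue, as both YFP and DsRed can resist it. The inner retinal patterns may be genuine, subject to antibody validation.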